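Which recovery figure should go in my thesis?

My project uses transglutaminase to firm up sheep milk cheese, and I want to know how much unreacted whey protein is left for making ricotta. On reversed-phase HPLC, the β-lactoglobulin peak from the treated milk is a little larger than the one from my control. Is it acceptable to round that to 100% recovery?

Run a non-reducing SDS-PAGE gel first, comparing several enzyme doses with identically heated, enzyme-free milk. If the β-lactoglobulin monomer band gets fainter with dose, you are losing it, and calibrated densitometry will tell you how much.

After transglutaminase treatment, that HPLC peak can grow even as the protein is consumed, probably because cross-linked material leaves the column alongside it. Rounding down would conceal the warning. How large the effect is in sheep milk is uncertain, so until you have the gel, give the areas and describe recovery as unverified.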